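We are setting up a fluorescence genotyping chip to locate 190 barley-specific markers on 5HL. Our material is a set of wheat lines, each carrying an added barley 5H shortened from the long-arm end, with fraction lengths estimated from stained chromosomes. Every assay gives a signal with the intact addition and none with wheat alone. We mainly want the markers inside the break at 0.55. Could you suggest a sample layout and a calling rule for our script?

The usual rule calls every signal in the 0.55 line proximal, but that assumes the chromosome lost everything beyond its break. A tiny distal segment can reattach unseen, as in wheat 4AL-13, and a broken barley chromosome is open to the same problem. Replicate wells would simply confirm the misleading signal.

Load the whole series, plus wheat, the intact addition and telosomic additions to confirm the arm. At minimum, include two independent lines broken beyond 0.55, one only just beyond.

Have the script build a marker-by-line matrix and count cases where a shorter chromosome has a marker that a longer one lacks. Reorder the lines to minimize that count. Use the resulting order and marker content in preference to the cytological estimates.

Return "proximal" only for signal in the boundary line and every less deleted line. Return "distal" for a boundary negative with a consistent series. Rerun isolated conflicts. Bin shared conflicts as a probable rearrangement, positioned from the remaining lines. Finally, compare the calls with the barley assembly.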